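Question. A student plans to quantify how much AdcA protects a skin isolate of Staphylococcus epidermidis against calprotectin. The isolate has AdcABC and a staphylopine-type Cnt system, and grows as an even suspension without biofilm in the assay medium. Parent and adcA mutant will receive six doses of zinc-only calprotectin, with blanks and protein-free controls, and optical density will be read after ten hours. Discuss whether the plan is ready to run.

Model answer. Clumping and biofilm often spoil density readings in this species, but this isolate stays evenly suspended.

The weakness is that a simplified reagent is expected to report on the complete one. A scavenger that loses some of its targets leaves the cell in chemically different surroundings. A backup pathway that handles many substrates may work less well there, making the other pathway seem indispensable.

The lost targets here are manganese and iron, and the backup is Cnt. In Staphylococcus aureus, which has the same pair of systems, an adcA mutant can be impaired by zinc-only protein while matching its parent under wild type. The likely explanation is that the unbound metals disturb zinc uptake by the metallophore. Whether this isolate behaves alike is unknown, but the plan risks exaggerating AdcA's protection and has no way to reveal that.

It is therefore not ready. The variant cannot be treated as a gentler form of calprotectin, and the dose series should use wild-type protein, covering no inhibition to strong inhibition of the parent at fixed background metals. For each strain, the student should calculate R, the blanked density with protein divided by that without, and report 1 − R(mutant)/R(parent) by dose. To check the suspicion, both single-site variants can be compared at equal concentration, which matches their nominal zinc capacity. A defect unique to the zinc-only form would implicate the metals it leaves free.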